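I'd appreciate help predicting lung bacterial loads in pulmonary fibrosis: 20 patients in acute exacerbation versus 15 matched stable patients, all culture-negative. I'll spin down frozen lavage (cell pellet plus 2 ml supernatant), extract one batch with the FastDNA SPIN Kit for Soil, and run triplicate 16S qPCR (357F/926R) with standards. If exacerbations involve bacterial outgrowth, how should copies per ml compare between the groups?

Let's write down what we measure: bacterial 16S copies recovered from the lavage, plus reagent background, divided by the lavage volume processed. Negative cultures don't imply an absence of bacteria, because routine culture misses many airway organisms and disregards others as normal flora. Bead beating and broad-range qPCR should detect these, so outgrowth has a direct route to our readout.

Our first concern is background, since lavage is low in biomass and extraction kits, including this soil kit, can carry bacterial DNA. With one batch, we should add about the same amount to every sample. That compresses a ratio but preserves its direction. For illustration, a true fivefold rise becomes threefold if background equals the stable patients' signal. To hide it almost entirely, background would have to be many times that signal. That could happen in the sparsest samples, but it is less likely across concentrated pellets from patients with outgrowth. Extraction blanks and a saline control will show us where the floor lies.

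Next, we should consider sampling. Lavage recovery varies, and patients in exacerbation may receive smaller lavages or antibiotics beforehand. Recovery would need to differ severalfold and systematically to cancel substantial outgrowth, so it will more likely add scatter. Antibiotics could narrow the gap, although qPCR still counts DNA from recently killed cells. We should record both, and calculate copies using the original volume spun down, since the retained 2 ml is already a concentrate.

If exacerbations involve bacterial outgrowth, we should therefore see higher 16S copies per ml in the exacerbation group. A severalfold difference with overlapping individual values is a reasonable rough expectation, best compared on a log scale. That would support greater bacterial burden during exacerbation, although it would not tell us whether the bacteria caused the episode.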